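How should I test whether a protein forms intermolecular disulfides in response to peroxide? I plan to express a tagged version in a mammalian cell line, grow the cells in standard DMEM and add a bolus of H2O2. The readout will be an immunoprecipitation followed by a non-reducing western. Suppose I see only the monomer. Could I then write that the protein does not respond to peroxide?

That sentence could dismiss a protein that responds well in another medium. Overexpressed p53 in HEK293T cells is the known example. In standard 4.5 g/L glucose it gives no clear complexes with an H2O2 bolus, even with higher doses or longer exposure. After low-glucose culture, it gives roughly as much as it does with diamide. If that is your system, go straight to low glucose and state the concentration.

For other proteins or lines the effect isn't established, so compare. Divide one culture between 4.5 and 1 g/L glucose. Nobody has pinned down the adaptation time, so try overnight and several days. In each medium, give no treatment, H2O2 or diamide as a positive control for about 15 minutes. Block thiols before lysis, then look for high-mass bands that reductant removes and that exceed the matching untreated lane.

Should peroxide induce them in both media, stay with your standard one. Should it need low glucose, switch and report both outcomes. Should only diamide succeed, try supplying peroxide continuously with glucose oxidase next.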